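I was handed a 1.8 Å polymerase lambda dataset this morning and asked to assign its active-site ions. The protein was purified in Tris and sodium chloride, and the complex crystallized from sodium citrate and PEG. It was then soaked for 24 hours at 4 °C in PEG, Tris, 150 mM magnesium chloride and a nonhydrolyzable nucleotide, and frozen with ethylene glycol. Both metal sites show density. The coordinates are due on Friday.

My first concern with a soak is what occupied the sites beforehand. When crystals grow in concentrated calcium, it can remain the main ion in catalytic site A after a day in magnesium, even though site B has exchanged or product has formed. That history would call for trying a calcium/magnesium mixture first.

This complex grew from sodium citrate and PEG, and none of the other solutions contained calcium. There is none to carry over, so I will make the ordinary assignment between magnesium and sodium.

I will place magnesium at both sites, refine each independently with loose restraints, and look at the coordination. These two ions have ten electrons each, so peak height will not separate them. Six oxygens in an octahedron at about 2.1 Å will support magnesium, while distances around 2.3-2.5 Å will point to sodium. Weak density may mean partial occupancy.

If the B-factors resemble those of the surrounding oxygens and the difference map is flat, I will accept the assignments and send the coordinates.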